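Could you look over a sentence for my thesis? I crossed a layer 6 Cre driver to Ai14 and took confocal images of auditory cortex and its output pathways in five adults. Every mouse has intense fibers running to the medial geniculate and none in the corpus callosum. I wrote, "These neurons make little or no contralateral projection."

Images like yours arise when a reporter labels cells on both sides at a moderate level: converging axons glow, lone fibers can vanish, and incoming branches blend with local ones. The geniculate signal therefore cannot vouch for the callosum in any of your mice. Inject 200 nL of AAV2-CAG-Flex-ArchT-GFP unilaterally, adding larger injections too. Three to four weeks later, look through the opposite auditory cortex as well as the callosum. For now, write, "The reporter revealed no callosal axons, which does not rule out a contralateral projection."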